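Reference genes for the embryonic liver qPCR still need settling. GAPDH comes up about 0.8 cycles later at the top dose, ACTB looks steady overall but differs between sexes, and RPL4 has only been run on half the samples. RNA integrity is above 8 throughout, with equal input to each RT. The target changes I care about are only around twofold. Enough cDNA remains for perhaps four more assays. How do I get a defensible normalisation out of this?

Drop GAPDH and normalise to the geometric mean of two or three validated genes. Its 0.8-cycle shift is about 1.7-fold, enough to create or hide your effect.

- Use one assay to run RPL4 on all samples together.
- Spend two on candidates from different pathways, such as TBP and HMBS, checking efficiency on pooled cDNA first.
- Keep the fourth for a repeat, or YWHAZ if either fails.

Compare these and ACTB using NormFinder, grouped by dose and sex, and look for group means within about 0.3 cycles. If too few pass, include ACTB, provided it is stable across doses within each sex and sex is in your model. Finally, show that your conclusions hold with each chosen reference alone, and report why GAPDH was excluded.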